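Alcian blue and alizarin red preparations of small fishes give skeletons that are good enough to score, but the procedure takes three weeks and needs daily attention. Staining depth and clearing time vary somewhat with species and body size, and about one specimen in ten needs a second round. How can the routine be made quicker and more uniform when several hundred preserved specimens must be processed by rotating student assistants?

The biggest gain will come from processing size-matched batches on a fixed weekday schedule, with each step ending at a visible endpoint. Your chemistry already works, and for fishes under about 50 mm, 10 to 14 days is a reasonable target.

1. Sort specimens into two or three classes by body thickness, keeping long-preserved material separate. Gut and scale them where permitted, since this speeds every step.
2. Put each fish in a perforated container with a pencil label, and move 20 to 30 together through gently rocked baths of at least ten times their volume.
3. Dehydrate, then stain overnight in 0.02% Alcian blue in 80:20 ethanol:acetic acid. Cap this at 24 hours, because acid removes the calcium that alizarin binds.
4. Neutralise overnight in saturated borax, then bleach for about an hour in 0.3% hydrogen peroxide in 0.5% KOH.
5. Digest in about 1% trypsin in 30% saturated borax at 35°C until the backbone shows, usually one to four days. Steady warmth saves the most time, and a single enzyme lot keeps timing predictable.
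6. Stain overnight in 0.01% alizarin red in 0.5% KOH.
7. Pass through 25%, 50% and 75% glycerol in 0.5% KOH, a day or two each. Score at 75%, then store in pure glycerol with thymol.

Start batches so that digestion begins on a Monday, with weekends spent in ethanol, borax or glycerol. Give students endpoint photographs and a checklist that travels with each batch, and have one person make all stocks. Move slow specimens into a catch-up batch so they do not delay the rest.

For larvae and small juveniles, or if your repeats are mostly for weak bone staining, acid-free double staining with magnesium chloride in 70% ethanol is better. If you score only bone, omit Alcian blue altogether.

Try the schedule on a dozen expendable fish spanning your size range before committing the collection.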